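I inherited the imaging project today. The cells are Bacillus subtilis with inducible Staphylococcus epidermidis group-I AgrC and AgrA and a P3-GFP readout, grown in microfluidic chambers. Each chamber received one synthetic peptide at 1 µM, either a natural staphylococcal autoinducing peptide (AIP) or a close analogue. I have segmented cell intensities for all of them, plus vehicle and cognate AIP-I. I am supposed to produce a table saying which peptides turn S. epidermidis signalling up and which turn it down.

Sorting the chambers by brightness would only tell me what these peptides do in B. subtilis. Some native inhibitors activate in this host, and natural AIPs and their close relatives are the likely ones. With S. aureus AgrC-I, the inhibitor AIP-III reaches roughly seven-tenths of the cognate response. The S. epidermidis receptor can also be partly activated by its inhibitors, even with a wide signal range. Using a microscope changes none of that.

First I need a baseline. I will take F as background-subtracted intensity per cell area and compare uninduced chambers with induced ones given vehicle or saturating AIP-I. AgrA has activity without peptide, enough to squeeze some reporters to a twofold range. If my vehicle cells are bright, I will image an AgrA-only strain and step the inducer down, making sure growth and inhibitor responses hold up.

Then I will flow in several known inhibitors individually, including noncognate natural AIPs, to see which light up these cells. Each candidate gets a score of (F_sample − F_vehicle)/(F_cognate − F_vehicle). Negative values stay, as they could mean inverse agonism. Positive values get only a tentative label.

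The biggest gap is that no chamber received a mixture. Every candidate, however bright, must go against AIP-I, starting at 1 µM candidate and 200 nM AIP-I. If it brightens cells alone but dims the AIP-I response, I will write "partial agonist in this reporter, possible native inhibitor." Those doses come from day-long cultures and the evidence is slim, so I need to pilot concentrations and timing under flow.

Ranking will take concentration series, since unequal agonists can look identical at 1 µM.

Last, I will check the important calls in an S. epidermidis reporter. A full-operon B. subtilis strain would leave the host question open. My table will have separate columns for peptide alone, competition and native confirmation.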